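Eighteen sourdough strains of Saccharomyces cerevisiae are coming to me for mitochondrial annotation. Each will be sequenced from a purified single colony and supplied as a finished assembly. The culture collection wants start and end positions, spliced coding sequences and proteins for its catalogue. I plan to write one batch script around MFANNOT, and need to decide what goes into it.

With sourdough, the first thought is mixed yeasts in one assembly, but colony purification takes care of that.

What needs thought is the code argument, because it does double duty, supplying the codon dictionary and the list of acceptable starts. I could get the dictionary exactly right and thereby make the list too lax. A lax list matters most when the surrounding DNA is made of the same letters as the extra entries.

That is my case. Table 3 is correct for S. cerevisiae, but it makes MFANNOT willing to begin at AUA, an unconfirmed initiator, in genomes whose spacers are mostly A and T. Many catalogue entries would start too early, and a scan for internal stops would flag none of them.

The script will therefore use two tables. It will call MFANNOT with `-g 4` for coordinates, splice the exons, and translate the result with table 3. It will delete MFANNOT's protein output, which misreads CUN and AUA, and label the exported records as table 3. Last, it will list any core gene that lacks an AUG start or overhangs its curated homolog, so that I can inspect it by hand.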